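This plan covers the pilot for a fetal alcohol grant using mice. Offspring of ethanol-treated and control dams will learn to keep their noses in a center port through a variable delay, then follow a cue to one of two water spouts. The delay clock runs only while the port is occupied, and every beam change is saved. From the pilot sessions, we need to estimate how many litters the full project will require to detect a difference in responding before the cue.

We will calculate litter requirements for two main outcomes: premature reward-port entries and hold breaks. In rats on this kind of task, heavy prenatal ethanol exposure raises hold breaks by about a third to a half at long holds, with no clear increase in entries. A budget based on entries alone could therefore overlook the behavior that differs. Whether mice behave similarly is something our pilot must examine.

1. Remove correction trials that follow errors.
2. Score a hold break whenever a mouse leaves the center port before the cue and returns without entering a reward port. Score pre-cue reward-port entries separately, and divide each count by eligible trials.
3. Fix the treatment of delay before unblinding. We will summarize holds below and above 4 s separately and size the project on the longer ones, where the absolute gap in rats is greater. Pooling would also be defensible.
4. Apply an identical outlier rule to both outcomes, since capping only hold breaks could exaggerate their advantage.
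5. Average each outcome within each litter, balancing the sexes, because treatment is assigned to the dam.
6. For each outcome, calculate d as the group difference divided by the pooled standard deviation of litter means. Resample whole litters within groups to obtain an interval for the difference between the two d values. We will call hold breaks more sensitive only if this comparison clearly favors them. One significant test and one nonsignificant test would not establish that.
7. Recalculate d using the smallest difference worth detecting in each outcome. Litters per group are approximately 19/d², for 80% power at a two-sided alpha of 0.025 per outcome. Repeat with a larger standard deviation, since small pilots estimate spread poorly.

The application will name both outcomes and request the larger litter requirement, plus an allowance for failed pregnancies.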